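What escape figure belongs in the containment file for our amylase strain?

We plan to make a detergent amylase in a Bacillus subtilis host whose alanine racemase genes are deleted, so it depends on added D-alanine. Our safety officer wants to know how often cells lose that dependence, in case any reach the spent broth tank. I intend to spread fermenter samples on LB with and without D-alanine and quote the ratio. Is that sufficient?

Add a second agar before quoting anything. Some E. coli built to need wall precursors give about ten times more D-alanine-independent colonies on brain-heart infusion with sucrose and magnesium (LFL) than on LB. Whether your Bacillus does the same is something you will have to check.

Autoclave 75.2 g/L brain-heart infusion with 20 g/L agar. Autoclave 200 g/L sucrose with 10 mM MgSO4 separately, then combine equal volumes. Wash stationary-phase cells from independent cultures and spread them on LB and LFL, each with and without D-alanine. Keep counting until the numbers stop rising.

Restreak several colonies from the unsupplemented plates onto the same agar with and without D-alanine, giving them time. Those that regrow only with the supplement are not escapees.

For each agar, divide confirmed escapees by the supplemented count, correcting for dilution. Blank plates give a 95% upper bound of three over the viable cells plated.

List both frequencies in the file, rest the claim on the higher confirmed one, and test survival in spent broth before signing off the host.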